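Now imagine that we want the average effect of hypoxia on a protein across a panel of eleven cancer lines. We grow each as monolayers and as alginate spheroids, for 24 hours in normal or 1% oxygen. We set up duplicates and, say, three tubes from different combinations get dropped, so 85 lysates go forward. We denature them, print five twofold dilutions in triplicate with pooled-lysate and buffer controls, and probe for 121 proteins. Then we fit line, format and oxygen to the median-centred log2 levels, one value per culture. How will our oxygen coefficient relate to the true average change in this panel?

I count 88 planned cultures, so losing three from different combinations leaves every combination represented. Could the losses bias the coefficient? They would need to depend on protein level, and dropped tubes don't. Fitting line and format handles the slight imbalance. Lines may respond differently, and spheroids may already have hypoxic cores, but with nearly equal weights the coefficient still averages those responses. The dilutions and triplicate spots collapse to one value per culture, so they aren't counted as independent samples.

Median centring gives me more pause. If it is done within each lysate to correct loading, any hypoxic shift in the median of the 121 proteins gets subtracted from every coefficient. For that to matter, much of the panel would have to move in one direction relative to total protein. After 24 hours, I would expect a subset to respond strongly and the median to move little, which matters only for very small effects.

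I therefore expect the oxygen coefficient to be an approximately unbiased estimate of the average log2 change in relative abundance across these eleven lines and both formats. A coefficient of 1 means about a twofold geometric mean increase, and the lost tubes widen its standard error by only roughly 2%.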